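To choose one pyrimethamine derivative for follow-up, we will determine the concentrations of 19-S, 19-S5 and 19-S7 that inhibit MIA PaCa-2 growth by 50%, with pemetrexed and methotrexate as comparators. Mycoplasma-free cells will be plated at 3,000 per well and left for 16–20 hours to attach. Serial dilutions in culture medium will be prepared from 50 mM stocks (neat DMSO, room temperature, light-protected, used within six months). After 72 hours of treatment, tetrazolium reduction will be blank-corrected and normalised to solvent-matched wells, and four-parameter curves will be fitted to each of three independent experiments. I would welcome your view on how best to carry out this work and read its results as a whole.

Your 72-hour exposure covers roughly two to three doublings, enough for antifolate effects to show, provided the solvent controls remain subconfluent.

Six months in solution raises the possibility of degradation. To shift a midpoint twofold, though, about half of one compound would have to disappear. Pyrimethamine's diaminopyrimidine core is robust, and loss on that scale in capped, dark, neat DMSO is unlikely unless a derivative carries a labile group. Pemetrexed is more prone to oxidation, but that would affect a benchmark without changing your ranking of the derivatives.

Medium folate and serum thymidine and hypoxanthine can appreciably weaken antifolates, and arrested cells still reduce tetrazolium, so curves may plateau above zero. With one medium and serum lot, these effects mainly influence absolute potency and comparison with methotrexate and pemetrexed, which depend on folate transport and polyglutamation. They are unlikely to overturn a clear difference between close analogues.

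I would go ahead as planned. Run all five drugs together over a wide range in roughly threefold steps, keep DMSO constant (100 µM requires 0.2%), and check that stocks and top dilutions are clear. Leave the lower plateau free, and report both that plateau and the concentration giving 50% of control signal, since the fitted midpoint may differ. Choose the derivative that is consistently most potent with deep inhibition, treating differences under roughly twofold as ties to be settled by solubility and maximal effect. The result will rank growth inhibition in this line and medium, leaving mechanism and selectivity for the follow-up.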